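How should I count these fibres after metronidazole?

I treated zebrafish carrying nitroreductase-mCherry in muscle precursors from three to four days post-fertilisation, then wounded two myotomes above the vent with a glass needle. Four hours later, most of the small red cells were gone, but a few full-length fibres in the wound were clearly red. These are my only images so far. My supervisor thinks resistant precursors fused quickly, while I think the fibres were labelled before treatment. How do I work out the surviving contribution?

**Best answer:** Neither of you needs to be right, because a fibre can turn red without any precursor having fused with it. Your fibres were probably injured by the needle and took up mCherry released by the ablated cells. Describe them that way, adding that your images cannot exclude earlier labelling. They demonstrate neither survival nor regeneration.

Repeat the experiment with metronidazole and vehicle groups, following wounded and unwounded myotomes in each. The effect requires ablation and injury together, so clean controls do not validate your red fibres. Take stacks of the same myotomes after treatment but before wounding, a few hours after wounding, and daily for about three days. Leave the settings unchanged.

Then sort the fibres by history. Those that were red before the needle went in carry old label. Those that light up within hours, only in wounds of treated fish, and then fade are probable uptake. Those that gain lasting label from about one to two days are candidates for repair, and they are the only ones to count. Take the exact window from your vehicle fish, since bigger wounds heal more slowly. Nobody has established how large the bias is, but a few false fibres matter when real ones are scarce.

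For doubtful cases, record a frame about every ten minutes. In real fusion, you will see a mononucleate cell merge with a fibre as its label spreads.

Measure survival separately by counting intact mononucleate precursors against vehicle fish. Leave out fast-moving phagocytes carrying red debris, and report both the cell and fibre exclusions. Check an independent reporter too, since cells missed by the transgene survive unlabelled. Good ablation should greatly reduce newly labelled fibres at two days, even if small wounds appear to heal.

Keep the word "probably" in your write-up. Uptake is inferred from timing and conditions, and it does not readily explain persistent label or red uninjured fibres.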